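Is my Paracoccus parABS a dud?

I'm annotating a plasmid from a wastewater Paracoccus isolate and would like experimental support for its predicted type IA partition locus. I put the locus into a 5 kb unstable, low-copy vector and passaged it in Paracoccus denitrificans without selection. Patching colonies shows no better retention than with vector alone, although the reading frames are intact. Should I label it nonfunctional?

Retention like yours can arise when ParB spreads outward from parS and silences vector genes, offsetting successful partition. Before labeling it, rebuild with a strong, symmetric lac operator at each end of the locus, leaving replication and marker genes outside. Crucially, put lacIq on the backbone and omit inducers. Bound LacI forms the barrier, so operators alone won't do. Compare empty and loaded vectors with and without lacIq. Stabilization only with lacIq points to masked activity. Support comes only from limited E. coli work, so check that Paracoccus expresses the repressor.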